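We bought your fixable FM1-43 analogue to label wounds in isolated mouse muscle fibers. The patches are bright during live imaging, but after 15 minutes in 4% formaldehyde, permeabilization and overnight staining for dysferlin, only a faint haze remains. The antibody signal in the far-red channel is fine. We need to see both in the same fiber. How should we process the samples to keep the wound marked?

Permeabilization is the likeliest culprit, because detergent extracts the lipid that keeps even fixed FM dye bright. Image a fiber after each step to confirm where the signal goes.

1. Rinse briefly after wounding and fix immediately in methanol-free 4% formaldehyde for 20 minutes. If signal disappears here, add 0.05% glutaraldehyde, quench with 100 mM glycine, and check autofluorescence and antibody binding.
2. Use 0.01 to 0.05% saponin, omitting Triton and Tween throughout. Try some fibers without detergent, since antibody may enter through the wound, although this biases staining toward it.
3. Shorten the primary incubation to two hours in the dark, and image in PBS that day.

If the patch still fades, image the wounds live on gridded dishes, relocate the fibers after your existing dysferlin stain, and overlay the images.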